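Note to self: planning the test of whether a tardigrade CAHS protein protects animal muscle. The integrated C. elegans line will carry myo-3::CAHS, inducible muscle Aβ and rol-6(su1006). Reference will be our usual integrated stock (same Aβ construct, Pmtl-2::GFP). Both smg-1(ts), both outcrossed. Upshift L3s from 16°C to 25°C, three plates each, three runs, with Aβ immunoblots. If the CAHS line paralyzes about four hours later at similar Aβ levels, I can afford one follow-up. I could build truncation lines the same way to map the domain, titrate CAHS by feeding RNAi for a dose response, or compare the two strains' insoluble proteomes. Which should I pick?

All three follow-ups would be interpreted through a four-hour difference between strains that differ in more than CAHS. One carries rol-6(su1006), which twists the cuticle and makes the animal roll, while the other has an intestinal GFP marker and crawls normally. Paralysis is scored by movement, so the same degree of muscle damage need not cross the scoring threshold at the same time in both. Rolling also reveals the genotype to the scorer. The separate integrations add possible effects of insertion site and linked mutations, which outcrossing does not reliably remove.

Similar Aβ immunoblots argue against a simple difference in expression, and the shared smg-1 background and temperature shift make unequal induction less of a concern. Three runs would show that the delay is reproducible. A marker or insertion effect would be just as reproducible, though, so the delay would not yet belong to CAHS.

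Truncation lines built the same way would all roll, and each would introduce another integration. They might all appear protective, or differ for reasons unrelated to the deleted domain. Insoluble proteomes would compare the same mismatched strains at greater expense. Feeding RNAi is the only option that changes CAHS while holding the marker, insertion and Aβ array fixed, and body wall muscle responds to it. Its main value is in testing whether CAHS causes the delay at all.

Pick the RNAi titration, running from control RNAi to undiluted RNAi against the CAHS coding sequence, begun early enough to deplete the protein before the upshift. Put the reference strain on the same bacteria, since diet and RNAi treatment can themselves shift paralysis, and blot for CAHS and Aβ to establish that only CAHS falls. If paralysis advances as CAHS declines while the reference is unaffected, protection is supported and domain mapping becomes worth funding. If the delay survives strong depletion, it is probably a strain effect and does not justify truncations. Weak depletion would leave the question open.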